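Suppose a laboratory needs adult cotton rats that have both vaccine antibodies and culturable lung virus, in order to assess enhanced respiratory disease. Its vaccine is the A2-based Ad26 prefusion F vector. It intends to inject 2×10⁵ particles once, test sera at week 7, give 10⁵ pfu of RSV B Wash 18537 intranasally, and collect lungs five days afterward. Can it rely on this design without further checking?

**1. Will the design supply the required animals?**

Yes. It is established for this host and vaccine, and about half the animals should be seropositive with culturable lung virus. Keep the dose low, because the yield drops to about a fifth at 6×10⁵ particles, and such animals are rare from 10⁶ upward.

**2. Should the laboratory first try a heavier A2 challenge, or find out why the strains differ?**

No. Seropositive cotton rats almost never yield lung virus after A2, even at ten times the usual 10⁵ pfu, and the extra inoculum tends to increase alveolitis regardless of vaccination. Antigenic mismatch probably explains the difference, though B Wash might just grow better in lungs. The design works in either case.

**3. What else does the safety assessment need?**

It needs a broad dose range and histology on protected animals, since enhanced disease has been reported without culturable virus. Mock-vaccinated, previously infected and formalin-inactivated RSV groups make suitable comparators. With those included, the laboratory should proceed, vaccinating about twice as many animals at 2×10⁵ particles as it needs infected and seropositive.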